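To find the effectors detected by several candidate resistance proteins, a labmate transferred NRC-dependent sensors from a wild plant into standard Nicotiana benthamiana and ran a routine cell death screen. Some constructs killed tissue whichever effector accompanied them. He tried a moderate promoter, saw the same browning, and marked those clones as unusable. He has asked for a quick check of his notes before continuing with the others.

The telling detail is that the sensors came from one species while their NRC helpers came from another. Such a pairing can signal without an effector, and its persistence under a moderate promoter does not make the sensor defective. The discarded clones could include the real resistance gene.

He should express each alone in nrc2/3/4 knockouts alongside wild type. If the browning disappears in the knockout, the resident helpers are implicated and should be replaced. Supplementing wild-type plants with a donor NRC would leave the cause in place.

Using knockout leaves, he should compare 35S-driven donor NRCs with and without each sensor, retaining one that produces no browning but supports a known sensor and effector. Each sensor needs this pilot, since some donor pairings are also autoactive and the mismatch is poorly understood.

He can then co-deliver sensor, validated helper and individual effectors into the knockout, initially at OD600 0.2, and inspect them three days later. A convincing hit disappears when the effector is omitted or an unrelated sensor is substituted. Sensors already quiet and functional in wild type need no change.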